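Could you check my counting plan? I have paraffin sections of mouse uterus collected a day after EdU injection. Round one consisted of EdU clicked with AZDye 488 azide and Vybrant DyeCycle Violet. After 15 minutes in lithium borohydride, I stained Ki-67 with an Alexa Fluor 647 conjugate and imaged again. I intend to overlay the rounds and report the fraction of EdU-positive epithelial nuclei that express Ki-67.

Your plan is sound. Counts of this kind go wrong when a marker stained after the click shares EdU's channel, because clicked AZDye 488 withstands borohydride and shows up again as apparent marker signal. Your Ki-67 is on Alexa Fluor 647, which is well separated from green, so the remaining EdU fluorescence does not enter that measurement. Go ahead as you intended.

1. Overlay the rounds using DyeCycle Violet, which lasts through the treatment, and check that individual nuclei line up.
2. Outline epithelial nuclei on the DNA image, excluding folds and areas of lost tissue.
3. Call EdU from the green image and Ki-67 from the far-red image, setting the Ki-67 threshold against your usual negative control.
4. Divide the number of double-positive nuclei by the number of EdU-positive nuclei for each mouse, and summarize across animals.

You can read the result as the fraction of labeled cells with detectable Ki-67 at collection. There is no need for extra bleaching or a different staining order.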